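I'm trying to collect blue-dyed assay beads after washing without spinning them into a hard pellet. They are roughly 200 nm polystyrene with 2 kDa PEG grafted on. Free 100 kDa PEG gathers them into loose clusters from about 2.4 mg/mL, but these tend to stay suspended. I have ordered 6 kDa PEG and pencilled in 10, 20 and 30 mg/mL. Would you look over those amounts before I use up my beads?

All three doses will probably leave your beads suspended. With this kind of coating, short PEG needs around 40–50 times the long-chain mass concentration, much more than coil-size scaling suggests. Your starting estimate is therefore 2.4 × 40–50, or about 95–120 mg/mL. Make a 300 mg/mL stock and try small aliquots at final concentrations of 0, 60, 80, 100, 125 and 150 mg/mL near 20 °C. Above onset, expect sediment to form quickly. The multiplier has only narrow support, so go higher if nothing separates, and check that dilution releases the beads.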